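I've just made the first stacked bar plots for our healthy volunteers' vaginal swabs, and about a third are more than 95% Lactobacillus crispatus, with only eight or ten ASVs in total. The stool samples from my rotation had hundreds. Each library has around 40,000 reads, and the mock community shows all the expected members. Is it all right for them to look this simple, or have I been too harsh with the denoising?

Yes, that's just how healthy vaginal samples often look. Communities dominated by Lactobacillus crispatus are known as community state type I, and finding them in a third of healthy volunteers is entirely ordinary. Lactobacilli keep the pH low enough to exclude most other bacteria, so more than 95% of one species and eight or ten ASVs is reasonable. Stool is simply a much richer habitat.

Your 40,000 reads are ample for these communities, and recovering every mock member is good evidence that the denoising is behaving. I'd keep the settings and carry on:

1. Assign community state types, for example with VALENCIA. Among the other women, expect some dominated by L. iners, fewer by L. gasseri or L. jensenii, and some with mixed communities including Gardnerella and Prevotella.

2. Keep Lactobacillus at species level where your amplicon allows, because a genus-level plot hides the important difference between L. crispatus and L. iners.

3. Report Shannon diversity alongside ASV counts, since a few stray reads can noticeably shift richness in samples this simple.

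For the next plot, order the bars by dominant species and then by its abundance, showing the top 15 or so taxa and grouping the rest as "Other". The community types should then stand out at a glance.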